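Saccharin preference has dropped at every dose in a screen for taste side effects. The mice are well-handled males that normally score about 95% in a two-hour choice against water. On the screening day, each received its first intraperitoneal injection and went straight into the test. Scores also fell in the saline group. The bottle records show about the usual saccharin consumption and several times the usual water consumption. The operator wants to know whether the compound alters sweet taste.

The telling detail is that water intake rose even in controls, while saccharin intake held. This points toward the unfamiliar injection, which can send mice to the water bottle however thoroughly they have been handled. The score, 100 × saccharin / (saccharin + water), then falls automatically. For example, 1.5 mL of saccharin gives about 95% beside 0.08 mL of water, but 75% beside 0.5 mL. These data cannot yet settle the taste question, and a fresh batch of saline is unlikely to help.

Allow around two weeks to prepare a repeat.

1. Once the compound has cleared and drinking is steady, collect three or four sessions without injections. Keep the two volumes apart and remove the drip measured on an unoccupied cage, since small errors matter when water intake is low.
2. Administer vehicle by real injection just ahead of each session, on consecutive days, with no break before the retest. Expect improvement over several sessions. Injecting every second day can leave a sawtooth pattern, with high water after injections and ordinary water in between.
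3. Clear the mice for testing according to their post-injection water intake. Look for three sessions in succession with water and preference inside the uninjected ranges, treating this as a rule of thumb. Continue if water is still elevated. Recovery on days off proves nothing about habituation, and neither does constant saccharin or total consumption.
4. Repeat the screen with a simultaneous vehicle group, measuring changes from the last vehicle sessions.
5. Analyze saccharin and water individually, then preference. If water again rises across the board, return to step 2. A fall in saccharin intake relative to settled controls deserves follow-up as a compound effect.

Knowledge of this response is limited and comes from male mice drinking 10% sucrose. It does not appear in every kind of drinking test and is unconfirmed for saccharin. Check the diagnosis by seeing whether vehicle alone raises water early in step 2 and whether that rise then fades.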